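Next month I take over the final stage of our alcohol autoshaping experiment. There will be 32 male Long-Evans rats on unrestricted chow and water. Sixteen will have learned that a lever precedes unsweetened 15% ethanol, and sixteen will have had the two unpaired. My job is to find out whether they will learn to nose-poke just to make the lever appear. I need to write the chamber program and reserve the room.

Ordinarily I'd reserve one day and trust it, since the cue extinguishes once ethanol stops. But with this cue in these rats, day one can come up empty despite a real effect. The active-hole preference is confined to some of the later sessions and to sign-trackers. Perhaps investigating new holes obscures it, or perhaps it is small throughout and only occasionally reaches significance. Either way, I need about four consecutive days.

First I'll use the training files to list the sign-trackers, meaning the rats that engage the lever. Next the fluid port comes out, the lever takes its place, and a hole goes on each side. I could let the rats briefly investigate the holes the day before, but that wouldn't make one test dependable.

All 32 will be tested with the ethanol pumps off. The program should extend the lever for 2.5 seconds after each of the first three active pokes, then after every two on average, which is variable-ratio 2. It should only log inactive pokes. The first active poke starts a 30-minute clock, with a 60-minute cutoff for rats that never start it.

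Before seeing data, I'll write down my paired-versus-unpaired contrasts on active minus inactive pokes and choose a multiple-testing correction. Overall poking should drop over the week. Paired rats should also activate the lever more from the start, though that only tells me it attracts them. I mustn't count on a significant pooled result, or read a change into p-values landing on opposite sides of the threshold.

Since results aren't uniform across labs, I'll use this cohort to see when the preference appears in our boxes. That means plotting each group's daily difference with confidence intervals, and drawing the sign-trackers on their own.

I'm reserving Tuesday to Friday and will make the call after Friday's run.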